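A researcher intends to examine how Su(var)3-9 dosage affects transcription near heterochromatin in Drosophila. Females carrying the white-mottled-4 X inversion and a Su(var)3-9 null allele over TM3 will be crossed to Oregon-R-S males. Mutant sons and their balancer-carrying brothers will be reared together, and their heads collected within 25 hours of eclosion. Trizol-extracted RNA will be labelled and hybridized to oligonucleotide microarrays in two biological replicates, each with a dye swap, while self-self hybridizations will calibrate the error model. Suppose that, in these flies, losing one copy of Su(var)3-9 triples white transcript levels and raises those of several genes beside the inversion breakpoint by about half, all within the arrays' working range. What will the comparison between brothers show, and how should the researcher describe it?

Follow two brothers from the egg onwards. Each receives the inverted X from his mother and a Y and wild-type autosomes from Oregon-R-S. Both begin with the same maternal supply of Su(var)3-9, then develop with either one or two functional copies while sharing food and temperature. Silencing is established during development and is fairly stable, so a few hours' difference in adult age or brief handling before freezing should not erase the contrast.

The paternal strain deserves thought because Y chromosomes and autosomal modifiers affect variegation. To create a false difference, though, they would have to differ systematically between the brothers, and they do not. Another strain might change the size of the effect, which limits generalisation without biasing this comparison.

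The brothers do differ in their entire maternal third chromosome, so TM3 will cause some expression differences of its own. That matters for scattered hits elsewhere, especially on chromosome 3. To overturn this result, however, the balancer would have to substantially alter silencing at the X breakpoint, and nothing here suggests an effect rivalling the loss of this strong modifier.

I expect mutant sons to show about threefold more white RNA (log2 ratio 1.6) and about 1.5-fold more from the responsive neighbours (0.6), with the smaller changes less certain gene by gene. The researcher should describe this as derepression of white and several breakpoint-proximal genes in heads of Su(var)3-9 heterozygotes relative to their TM3 brothers, in this Oregon-R-S cross, consistent with dose-dependent suppression of position-effect variegation.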